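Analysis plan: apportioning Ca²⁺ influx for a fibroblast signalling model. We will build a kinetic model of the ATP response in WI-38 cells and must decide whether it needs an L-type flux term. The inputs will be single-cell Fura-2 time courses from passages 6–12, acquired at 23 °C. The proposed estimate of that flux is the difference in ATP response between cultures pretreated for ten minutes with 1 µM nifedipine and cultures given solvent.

The proposed difference cannot be taken as L-type flux. Nifedipine alone elevates the Fura-2 signal in essentially every WI-38 cell under these conditions, and recording only after pretreatment could create a false term or conceal a real one. Whether the elevation reflects another signalling pathway or ultraviolet breakdown of the drug is unsettled. The following sequence applies in either case.

1. Acquisition will begin two minutes before any drug addition. This matters most, since it supplies an untreated reference for every cell.

2. Fresh, light-protected 1 µM nifedipine will be applied for the full ten minutes under the experimental illumination. Sister coverslips will receive matched solvent. A closing ATP addition will confirm responsiveness in both.

3. If solvent raises the ratio, we will correct it or the solution exchange and repeat. If only nifedipine does, its data will be excluded from fitting, without assigning a cause. If neither does, nifedipine will go forward to depolarisation testing, and pretreatment will be allowed if it blocks that entry at the same dose, duration and settings.

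4. Cells will be depolarised with about 50 mM KCl substituted for equimolar NaCl. WI-38 cells do not respond to 20 mM K⁺, but that stimulus may be too weak to exclude channels.

5. Any entry will be followed up with a structurally unrelated L-type blocker, applied alone, against potassium and against ATP. This pairing is a starting approach whose reliability in these cells remains to be established.

6. If depolarisation evokes nothing, we will examine Ca²⁺ removal and add-back after 20 µM RN-1734 for TRPV4 and 20 µM BTP-2 for store-operated entry.

The model will include an L-type term only if a blocker with no signal of its own reduces both depolarisation-evoked entry and the ATP response.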